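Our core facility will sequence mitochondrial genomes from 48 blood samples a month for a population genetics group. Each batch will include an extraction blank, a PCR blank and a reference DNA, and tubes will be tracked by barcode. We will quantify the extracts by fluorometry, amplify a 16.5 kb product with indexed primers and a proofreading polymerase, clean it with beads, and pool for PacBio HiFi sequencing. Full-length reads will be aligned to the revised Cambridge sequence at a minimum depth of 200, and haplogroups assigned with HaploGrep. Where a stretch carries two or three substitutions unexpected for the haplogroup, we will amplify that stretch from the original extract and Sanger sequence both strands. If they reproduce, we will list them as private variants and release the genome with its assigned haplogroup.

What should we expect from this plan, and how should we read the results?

The sequencing has a great deal of room to spare. Forty-eight samples at a depth of 200 need about 10,000 full-length reads, while a HiFi cell yields hundreds of thousands or more, so even a tenfold imbalance in the pool should be harmless. A proofreading polymerase might leave around one error per molecule, but scattered over 16,500 positions these will not approach a majority at any site. I would expect accurate consensus sequences, with some length ambiguity in the poly-C tracts and no independent information beneath the primers.

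My first concern about a cluster of unexpected substitutions would be a nuclear copy of mitochondrial DNA. However, blood typically carries a hundred or more mitochondrial genomes per cell against one or two copies of a given insertion, and most insertions are too short to give your product. The shorter Sanger amplicon is less selective, but a nuclear copy is very unlikely to dominate both assays.

A mosaic of two people's sequences is the other candidate, and it fits this design poorly. Each genome comes from a single amplicon read end to end, so there are no separate fragments to swap during assembly. PCR chimeras require mixed templates and should appear as a minority among conflicting reads. An extract contaminated enough to change the consensus would normally show mixed bases at many haplogroup sites. A whole-sample swap would survive Sanger confirmation, but it would not create such a cluster, and your barcodes address that risk.

Real genomes commonly differ from their nearest named haplogroup at a few positions, and these often fall close together in the control region. Across 48 samples a month, you should meet such cases regularly.

I would run the plan as written. Substitutions that reproduce from the original extract can be read with good confidence as private variants, and the genome released with its assigned haplogroup.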